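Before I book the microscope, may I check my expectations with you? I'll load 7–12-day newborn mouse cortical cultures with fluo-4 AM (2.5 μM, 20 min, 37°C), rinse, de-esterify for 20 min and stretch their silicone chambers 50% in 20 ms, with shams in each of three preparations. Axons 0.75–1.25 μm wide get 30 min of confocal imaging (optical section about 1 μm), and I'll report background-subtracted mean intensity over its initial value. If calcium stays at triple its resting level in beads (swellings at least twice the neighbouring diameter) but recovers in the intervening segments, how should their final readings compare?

The calcium change sets the starting expectation. Taking fluo-4's dissociation constant as roughly 350 nM and resting calcium as 50–100 nM, a tripling gives about 2 to 2.4 times the fluorescence, comfortably short of saturation.

Because fluo-4 is not ratiometric, I would consider whether shape could distort that. A bead holds more dye, but you are measuring mean intensity in a section about as thick as the original axon, so much of the added volume lies outside it. A bead does fill the section more completely, which could add some tens of percent, especially in your thinnest axons, while narrowed segments could dim. Both effects widen the expected gap. Dilution by incoming water works the other way, but it would have to more than halve the dye concentration in beads relative to their neighbours to erase the difference. That is unlikely while dye diffuses along a continuous axon.

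Bleaching or leakage could also lower the readings over 30 minutes. Your shams will show the routine loss, though not any caused by stretch. Loss shared by connected beads and segments would lower both without changing their order.

The beads should therefore finish clearly higher, at roughly two to three times their initial intensity, with the intervening segments near one or somewhat below. Keep the focus centred on the axon after stretching, and report the result as a fluorescence ratio, since it won't convert directly into a fold change in calcium.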